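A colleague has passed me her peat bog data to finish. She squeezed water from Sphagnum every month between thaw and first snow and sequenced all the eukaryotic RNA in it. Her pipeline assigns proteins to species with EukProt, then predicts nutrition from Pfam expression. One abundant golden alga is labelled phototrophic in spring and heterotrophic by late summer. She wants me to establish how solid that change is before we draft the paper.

The natural first move is to vary the identity cutoff and subsample the reads. But every such run would use the same reference. If it lacks some of this alga's genes, their transcripts will keep looking absent, and I could get a perfectly stable artefact.

So my effort goes into binning again with PhyloDB. I'll check its golden algae, add transcriptomes for missing bog taxa, and note any sources it shares with EukProt, since those make agreement easier. Both searches get identical settings. Both sets of profiles get the same features, zero filling, training scaler and completeness filter.

Next I'll compare calls month by month. A bin too sparse to classify tells me nothing about agreement. If adequate bins disagree, the change is unresolved, and I'll examine their contigs and detected features.

Finally, I'll sum transcripts per million by KEGG pathway in each bin, looking for declining photosynthesis and carbon fixation relative to catabolism. If that fits and both databases show the switch, we can report a prediction. Demonstrating feeding would take an ingestion experiment.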